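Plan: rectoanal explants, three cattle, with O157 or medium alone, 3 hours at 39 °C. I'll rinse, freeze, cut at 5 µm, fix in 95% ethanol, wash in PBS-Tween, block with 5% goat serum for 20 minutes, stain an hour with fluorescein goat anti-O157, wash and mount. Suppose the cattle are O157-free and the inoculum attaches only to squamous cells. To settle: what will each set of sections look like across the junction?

The picture depends first on whether a thin section holds enough bacteria to see. An E. coli cell is roughly 1 by 2 µm, so a 5 µm section contains many intact rods. Each millimetre of sectioned surface samples 0.005 mm² of epithelium. At an illustrative density of 1,000 to 10,000 attached bacteria per mm², that gives roughly 5 to 50 rods per millimetre. Patchy attachment could leave some fields empty, but is unlikely to hide the pattern along a whole section.

Antibody supply is ample. Roughly 100 µL at a typical 10 µg/mL contains about 4 × 10^12 IgG molecules, whereas even 10,000 bacteria binding a million each would use only 10^10. Diffusion through 5 µm takes seconds to minutes against an hour of staining, and ethanol preserves the O antigen. Any anti-E. coli antibodies in the blocking serum are unlikely to mask so abundant a target.

Nonspecific staining is the remaining concern. Goat serum is an appropriate block for a directly labelled goat antibody, and there is no secondary antibody to react with it. Keratin and collagen may glow faintly, and eosinophils can bind fluorescein conjugates, but these give sheets, fibres or granular cells around 10 µm across. To mislead, the background would have to resemble bright surface rods. Cross-reacting resident bacteria could do so, but should be uncommon and would also appear with medium alone.

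Inoculated sections from all three cattle should therefore show bright green rods, singly and in patches, along the luminal squamous surface, ending at about the junction. The columnar surface and crypts should show only dim background, apart from an occasional stray rod in mucus. Medium-only sections should show the same dim background on both sides, with no adherent fluorescent rods.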